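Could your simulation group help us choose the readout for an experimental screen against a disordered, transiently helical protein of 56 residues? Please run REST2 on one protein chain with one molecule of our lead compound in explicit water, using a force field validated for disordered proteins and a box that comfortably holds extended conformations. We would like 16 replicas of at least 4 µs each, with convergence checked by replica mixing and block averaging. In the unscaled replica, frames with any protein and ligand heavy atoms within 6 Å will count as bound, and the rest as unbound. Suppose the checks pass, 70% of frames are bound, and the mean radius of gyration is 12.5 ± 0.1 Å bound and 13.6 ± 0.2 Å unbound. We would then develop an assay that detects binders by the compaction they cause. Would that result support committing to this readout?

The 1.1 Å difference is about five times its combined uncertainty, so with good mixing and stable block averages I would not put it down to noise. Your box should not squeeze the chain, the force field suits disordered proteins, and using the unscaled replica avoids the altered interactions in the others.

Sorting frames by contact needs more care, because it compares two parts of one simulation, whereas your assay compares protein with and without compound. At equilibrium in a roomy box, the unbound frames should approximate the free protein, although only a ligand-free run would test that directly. Can we afford to skip that test? Your whole signal rests on 13.6 Å being the size of the protein alone. If it actually averages 12.5 Å without compound, the lead causes no net compaction.

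Equilibrium theory would not lead you to expect such a mismatch, but it has been found in simulation experiments, though the evidence is limited. Unbound frames can be about 1 Å more expanded than a separate ligand-free ensemble, even after several microseconds and satisfactory convergence checks. The ligand may capture compact conformations and leave a poorly sampled, extended remainder, though that explanation is tentative and the effect may differ for your protein. It could account for your entire gap.

I would not commit to the readout on this result. We should add a ligand-free REST2 run with the same force field, box, 16-replica ladder and at least 4 µs per replica, then compare both the bound frames and the full ensemble with it. I would also compare size jointly with helicity, since compact helical states can gain population without shifting the mean. Assay development on compaction should start only if the chain is measurably smaller than in that reference.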